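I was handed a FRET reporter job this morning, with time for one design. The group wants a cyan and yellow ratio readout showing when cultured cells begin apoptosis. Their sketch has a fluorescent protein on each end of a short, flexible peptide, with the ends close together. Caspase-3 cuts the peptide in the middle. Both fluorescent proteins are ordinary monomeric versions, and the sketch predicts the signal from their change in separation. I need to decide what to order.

Do I need a library here? With a hinged binding protein whose termini stay together, I would screen circular permutants on those termini, since the response probably depends on reorientation and bulky loop insertions can spoil closure. But this peptide gets cut. The fluorophores diffuse apart, so FRET falls essentially to zero whatever their starting angles, and there is no binding fold to disrupt. Reasoning from distance is sound. I will order the construct as drawn, with an uncleavable control, and look for rising cyan and falling yellow emission.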